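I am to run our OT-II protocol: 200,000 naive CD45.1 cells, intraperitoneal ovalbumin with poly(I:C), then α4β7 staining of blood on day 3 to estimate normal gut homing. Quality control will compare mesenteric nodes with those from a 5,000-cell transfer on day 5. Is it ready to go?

The control comes two days after the measurement it supports. Cell populations keep changing, so an early distortion could be gone by then. Induced knockouts of genes needed by sperm precursors can have this trouble: deficient cells die, and late samples look barely affected. My control could likewise pass while my early estimate is wrong.

I would have guessed too low, from competition, but the known direction is upward. Large OT-II transfers raise the nodal α4β7+ fraction on day 3, and the unexplained gap closes by day 5.

I'll add day 3 nodes at both doses. Blood won't serve for that comparison, because 5,000 cells yield only about 100 donor cells per gram then. I'll keep the large transfer for blood and report its early phenotype as dose-dependent.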